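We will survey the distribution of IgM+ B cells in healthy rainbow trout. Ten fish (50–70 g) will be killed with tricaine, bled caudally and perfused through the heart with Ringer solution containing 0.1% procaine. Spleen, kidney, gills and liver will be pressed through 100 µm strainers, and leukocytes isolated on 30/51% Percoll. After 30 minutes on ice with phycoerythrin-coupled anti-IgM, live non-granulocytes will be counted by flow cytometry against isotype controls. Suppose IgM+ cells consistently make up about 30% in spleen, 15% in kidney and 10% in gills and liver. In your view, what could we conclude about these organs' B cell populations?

The obvious reading is that all four organs contain IgM+ B cells, with the highest proportion in spleen, an intermediate proportion in kidney, and smaller but substantial proportions in gills and liver.

Trout blood is rich in IgM+ lymphocytes, so blood left in the vessels could undo that reading, especially in organs as vascular as gills and liver. For this to explain the result, however, blood would have to supply a sizeable share of the recovered leukocytes. These fish are both bled and perfused, with procaine helping to keep the vessels open. Perfusate from the heart passes directly through the gills and then into the systemic circulation, removing most freely circulating cells. Spleen and kidney flush less completely, but their own leukocyte populations are so large that the remaining blood should shift the percentages little. Residual blood is therefore unlikely to account for either the presence of these cells or their ranking.

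The figures describe proportions of the live, non-granulocyte leukocytes recovered from each organ. On that basis, IgM+ cells are about twice as frequent in spleen as in kidney, and three times as frequent as in gills or liver. This fits the spleen's role as a major secondary lymphoid organ and the kidney's large content of developing blood cells.

The straightforward reading holds: healthy trout have tissue-associated IgM+ B cell populations in all four organs, with the greatest enrichment in spleen.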